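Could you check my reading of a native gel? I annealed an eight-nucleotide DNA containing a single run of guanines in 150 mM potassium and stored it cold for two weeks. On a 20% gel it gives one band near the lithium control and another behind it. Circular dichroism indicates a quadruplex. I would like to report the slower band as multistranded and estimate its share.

Go ahead with that assignment. Slow bands mislead when a strand has four guanine runs and can fold by itself, because some loop arrangements make a two-tetrad monomer lag behind unfolded DNA. Your strand has only one run, so any quadruplex it forms must contain several strands.

Image the gel below saturation, subtract background, and divide the slow band's signal by the lane total, using detection that responds equally to both forms. Report that fraction as multistranded, along with the DNA concentration, potassium concentration and incubation time.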